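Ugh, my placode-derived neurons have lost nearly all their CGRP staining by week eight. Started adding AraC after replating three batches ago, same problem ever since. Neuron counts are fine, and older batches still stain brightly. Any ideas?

AraC is the likely culprit, probably because it kills the flat cells surrounding the placodes. In trigeminal cultures, these appear to supply an unidentified signal that maintains CGRP, and without them neurons survive but become non-peptidergic. AraC can also stress neurons directly, particularly with high doses or long exposure. A less likely cause is an NGF or supplement lot that went off around the same time.

To check, replate your next batch whole, flat cells included. Split it into no AraC, your current regimen, a short pulse (0.5 to 1 µM for 24 to 48 hours), and your current regimen followed by conditioned medium from untreated cultures, mixed 1:1 with fresh. Give them all fresh NGF at 25 to 50 ng/mL. Rescue by conditioned medium points to lost support, though failure won't exclude it. Rescue by a pulse that clears just as many dividing cells suggests direct toxicity. If even the untreated wells lose CGRP, check your reagents and starting cells.

Stain at weeks four, six and eight with an older batch alongside, adding TrkA, peripherin, RUNX1 and RET. Early CGRP occurs with either fate, but persistent RUNX1 and RET without CGRP indicate non-peptidergic neurons. Fix before feeding, since stimulation can deplete peptide stores.

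Meanwhile, try fresh NGF and conditioned medium on your existing cultures for two weeks, though a fate change may not reverse. For overgrowth, adjust seeding first, starting around 200,000 total cells/cm² on Matrigel. A brief 10 µM FUdR treatment with uridine also depletes flat cells, so test it on a few wells. If you must keep AraC, adding astrocytes after washout may restore CGRP staining, but don't count on release in response to inflammatory soup.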